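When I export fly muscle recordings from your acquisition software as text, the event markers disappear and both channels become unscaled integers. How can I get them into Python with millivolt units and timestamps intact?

Your best route is to read the original recording directly, since the export appears to contain raw digitizer counts. Python's Neo package supports many acquisition formats. Try `seg = neo.io.get_io(path).read_block().segments[0]`. For each signal in `seg.analogsignals`, use `.rescale('mV')` and `.times`, and look for markers in `seg.events`.

If your format isn't supported, look for an EDF+, MATLAB or HDF5 export that includes events.

Failing that, convert the integers using each channel's scale and offset. For signed 16-bit data spanning ±10 V, millivolts equal counts × 10,000 / 32,768 / amplifier gain. Time is sample index divided by the per-channel sampling rate, provided recording was continuous. Markers must be exported separately.

Keep the originals, and check one peak and one marker against the acquisition display before batch processing.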